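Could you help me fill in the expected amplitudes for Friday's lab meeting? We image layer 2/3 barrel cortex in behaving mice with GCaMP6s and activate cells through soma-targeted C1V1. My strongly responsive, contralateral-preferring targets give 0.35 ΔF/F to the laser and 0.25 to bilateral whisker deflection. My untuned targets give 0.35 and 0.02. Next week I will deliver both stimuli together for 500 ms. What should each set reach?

Put down about 0.60 ΔF/F for the contralateral set, which is simply 0.35 + 0.25. Take nothing off for inhibition. Although whisker input recruits plenty of it, cells well driven by that input reach roughly their linear sum on average.

The shortfall, around 0.1 ΔF/F, belongs to untuned and ipsilateral-preferring cells. Your second set should therefore reach 0.35 + 0.02 − 0.10 = 0.27, less than with the laser alone.

The evidence is limited, so interleave separate, combined and blank trials, and compare each set with its own sum.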